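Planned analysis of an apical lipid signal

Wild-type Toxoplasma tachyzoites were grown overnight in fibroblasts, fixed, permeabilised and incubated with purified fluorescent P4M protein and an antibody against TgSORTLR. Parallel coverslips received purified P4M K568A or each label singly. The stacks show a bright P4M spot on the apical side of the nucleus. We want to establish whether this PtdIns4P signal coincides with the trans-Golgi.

A bright apical P4M spot can mislead when living parasites express the probe strongly. Over hours, dense granule cargo accumulates in a cluster of small vesicles, probably because the probe withholds PtdIns4P from granule maturation. Here the parasites first met P4M after fixation, when trafficking had already stopped. The probe cannot have built such a cluster, so standard colocalisation is appropriate.

We will check bleed-through on the singly labelled coverslips, align the channels, subtract background and exclude saturated images. The K568A coverslips will set the level of nonspecific binding. Within each outlined parasite, we will calculate the Pearson correlation between P4M and TgSORTLR and measure the distance between the centres of their signals. Values will be averaged by vacuole and then summarised by independent preparation. Well-stained bright cells will remain in the analysis.

If the spot exceeds the mutant background and consistently overlaps TgSORTLR, we will report it as trans-Golgi-associated PtdIns4P. That conclusion will apply to lipid preserved and accessible under our staining conditions.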